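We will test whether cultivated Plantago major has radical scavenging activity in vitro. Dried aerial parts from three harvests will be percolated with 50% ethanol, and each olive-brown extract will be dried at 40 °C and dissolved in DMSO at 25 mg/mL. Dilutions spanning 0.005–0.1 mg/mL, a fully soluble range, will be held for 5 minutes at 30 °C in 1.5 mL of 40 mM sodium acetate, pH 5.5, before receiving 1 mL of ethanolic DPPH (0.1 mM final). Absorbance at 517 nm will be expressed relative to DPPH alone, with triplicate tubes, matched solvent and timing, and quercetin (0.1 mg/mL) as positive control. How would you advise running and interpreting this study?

The first consideration is whether an olive-brown extract could distort the 517 nm reading. DPPH at 0.1 mM gives an absorbance of roughly 1 in a 1 cm cell, whereas this extract at 0.1 mg/mL or less would probably contribute a few hundredths. That contribution is also additive, so it would slightly understate scavenging and could not create a fall below the DPPH control. Colour would matter mainly near complete bleaching, and scattering is unlikely across a fully soluble range.

A second possibility is that DPPH fades independently of the extract. However, the acetate buffer limits pH changes, DMSO carryover is below 1%, and matched solvent and timing account for background loss. Neither concern should rival the bleaching expected from Plantago phenolics such as plantamajoside.

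The study can therefore run as planned, with a fixed reaction time after DPPH addition, such as 30 minutes in darkness. Calculate scavenging as 100 × (1 − sample absorbance/control absorbance), optionally subtracting an extract-only blank for precision. Quercetin should bleach almost completely, and the extracts will probably show weaker, concentration-dependent activity. Report each harvest's IC50 at final assay concentration, provided that 50% is reached. Such a decline would demonstrate radical scavenging in vitro, without establishing antioxidant effects in vivo.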